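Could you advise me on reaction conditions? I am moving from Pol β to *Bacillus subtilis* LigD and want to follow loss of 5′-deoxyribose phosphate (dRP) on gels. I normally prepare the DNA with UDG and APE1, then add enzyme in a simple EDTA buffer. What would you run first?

Replace the EDTA with about 0.6 mM MnCl₂ and add 10 µM of the templated dNTP or NTP. Your preparation leaves a one-base gap that Pol β tolerates but LigD needs filled, so your usual buffer would conceal its activity despite the metal-independent chemistry.

To work without metal, anneal two abutting strands that fully cover a template, with an extra unpaired 5′-phosphorylated deoxyuridine on the downstream one. UDG then creates a dangling dRP at an already filled nick.

Only endpoint gels support this requirement, so run unfilled DNA alongside to verify it.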